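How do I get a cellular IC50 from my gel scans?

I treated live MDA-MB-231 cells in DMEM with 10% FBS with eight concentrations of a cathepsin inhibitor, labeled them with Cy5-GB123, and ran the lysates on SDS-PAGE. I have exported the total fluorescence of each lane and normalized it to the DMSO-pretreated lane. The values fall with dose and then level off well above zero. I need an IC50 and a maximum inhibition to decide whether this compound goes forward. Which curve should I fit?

Best answer: Remeasure the scans before fitting, because your plateau may be serum albumin. GB123 can label albumin without using its warhead, and that signal survives SDS-PAGE as a strong band near 66 kDa. Cathepsin inhibitors should leave it in place, so lane totals understate inhibition and can make a good compound look only partly effective.

1. Run a control set in the same medium. Pretreat for one hour with 50 µM JPM-OEt or 0.1% DMSO, then add 1 µM GB123 or its nonreactive amide analog GB125 for four hours. Include cells given vehicle alone.
2. Scan the whole gel. Vehicle should be essentially blank. GB123 should show cathepsins B and L at roughly 24–35 kDa, plus albumin. GB125 should show strong albumin too, which is no reason to suspect contamination.
3. Accept only bands that JPM-OEt suppresses and GB125 fails to label. The first control tests dependence on protease activity, and the second tests dependence on the warhead. Investigate any cathepsin-sized GB125 band before continuing.
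4. Box each accepted band across your dose series, subtract local background, and correct for protein loading.
5. For each band, calculate percent inhibition = 100 × (1 − treated signal / DMSO-pretreated signal).
6. Fit a four-parameter logistic curve against log concentration. Report the midpoint as an apparent IC50 for these labeling conditions, and the upper plateau as maximum inhibition.

Don't subtract a standard percentage from your totals, since no general ratio of albumin to cathepsin signal is established. The evidence is qualitative and limited to one probe family, so measure the band on your own gel. Running probe incubated with cell-free complete medium is a reasonable, though unvalidated, check of its origin.

The quenched probe GB119 gives only weak albumin signal, but it may miss cathepsin B, so consider it only if cathepsin L is your target.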